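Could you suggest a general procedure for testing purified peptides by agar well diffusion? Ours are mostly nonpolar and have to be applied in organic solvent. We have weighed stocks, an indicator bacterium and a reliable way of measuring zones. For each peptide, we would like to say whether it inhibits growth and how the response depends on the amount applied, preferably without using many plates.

Spend your first plates on a wide dose range. One concentrated well looks economical, but it can miss an active peptide, because clearing may disappear at high loading where you would expect a plateau.

1. Cover several orders of magnitude, such as 0.05, 0.5, 5, 50 and 100 µg per well. Hold the volume fixed, note each concentration and include a solvent-only well.
2. Add doses about twofold apart above and below the most effective one. Give particular attention to any interval where activity stops as the dose climbs.
3. Set the well spacing from the widest preliminary zone, with some room to spare.
4. Repeat negative top doses on one plate with a working dilution from the same tube. Clearing by the dilution shows that the peptide and lawn are sound.
5. Graph all doses and state where inhibition starts, peaks and was last seen. Use conventional curve fitting only if zones rise steadily.

Support for this precaution is limited to one compound and organism on agar, so establish the range anew for each pairing.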